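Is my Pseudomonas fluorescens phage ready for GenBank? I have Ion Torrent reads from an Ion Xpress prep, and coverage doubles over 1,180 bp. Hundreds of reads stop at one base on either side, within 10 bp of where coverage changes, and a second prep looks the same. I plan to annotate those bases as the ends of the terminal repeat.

Annotate them as approximate, with 1,180 bp as a likely minimum. Preps that miss terminal DNA pull the pile-up and coverage change inward together, and can do so every time. Either end might really be about 75 bp further out, even if the other is perfect. Evidence for that distance is sparse, so measure yours.

Sanger-sequence virion DNA with outward-pointing primers in the repeat, 150–250 bp from each pile-up. Look for the signal halving at an untemplated A, and call the base before it. Once both ends are confirmed, update the length.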